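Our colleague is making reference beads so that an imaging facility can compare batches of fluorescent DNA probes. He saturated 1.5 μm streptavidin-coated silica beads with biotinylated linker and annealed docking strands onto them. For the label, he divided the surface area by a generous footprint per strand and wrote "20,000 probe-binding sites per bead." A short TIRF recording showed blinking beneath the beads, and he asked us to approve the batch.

The label needs a measurement behind it. Packing describes what could fit, and even cautious estimates can far exceed what imagers reach. With this attachment scheme, a 1 μm bead may offer only hundreds of sites, about a thousandth of nominal capacity. The evidence covers one product, so his silica beads could differ. His TIRF recording cannot settle this because it sees only their undersides.

He should image entire beads with HILO illumination and an astigmatic lens, starting at 500 pM imager for 30 minutes with 100 ms frames. After isolating each bead's localizations with DBSCAN, he should merge consecutive detections at the same position into events. He should then simulate event totals for a range of site numbers, using the binding rate k_on × c and the probe's off-rate, and read each bead's site number off that curve.

We would approve once the counts hold at a second concentration and noncomplementary beads give far fewer events. The label should give the distribution of origami-equivalent accessible sites and the assumed on-rate.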